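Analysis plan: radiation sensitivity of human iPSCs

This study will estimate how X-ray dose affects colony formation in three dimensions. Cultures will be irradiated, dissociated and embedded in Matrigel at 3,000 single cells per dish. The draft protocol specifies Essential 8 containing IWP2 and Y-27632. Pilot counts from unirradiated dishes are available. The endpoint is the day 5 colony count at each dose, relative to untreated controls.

Seeding conditions will be amended before a baseline is fixed. In albumin-free Essential 8, Y-27632 alone leaves many sparsely embedded cells to die regardless of irradiation. Normalising to controls cannot restore those colonies, and low counts would make estimates at high doses imprecise.

All arms will therefore be seeded with 1% (w/v) serum albumin and 10 µM Y-27632 together, which is expected to support survival comparable to 10% CloneR. Albumin will be removed at 24 hours. Y-27632 and 2 µM IWP2 will continue throughout.

Because supporting evidence is limited and laboratories disagree, unirradiated cells will first be tested in triplicate with each supplement separately, the combination, and CloneR. If survival stays poor, we will try supplementing for all five days, then fix one schedule for every arm.

Percentage cloning efficiency will be calculated per dish as 100 × colonies / 3,000. Surviving fraction will be that efficiency divided by the mean efficiency of concurrent controls. The pilot counts will be excluded because they were obtained in a different medium.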